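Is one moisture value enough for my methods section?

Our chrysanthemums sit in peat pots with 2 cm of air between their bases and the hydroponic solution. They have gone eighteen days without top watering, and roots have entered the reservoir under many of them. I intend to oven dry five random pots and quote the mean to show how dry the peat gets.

Averaging random pots can hide two extremes. Just three roots clinging across that gap can wick peat above 70% water by volume, while unconnected pots may fall below 30%.

Without lifting anything, classify pots as having no roots in solution, separate roots, or a continuous wet bundle. Oven dry samples from each class and calculate 100 × grams lost / pot volume in cubic centimetres. Report each class's frequency and moisture. Those percentages are tentative, so separate a few bundles and check whether their pots dry relative to undisturbed ones.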